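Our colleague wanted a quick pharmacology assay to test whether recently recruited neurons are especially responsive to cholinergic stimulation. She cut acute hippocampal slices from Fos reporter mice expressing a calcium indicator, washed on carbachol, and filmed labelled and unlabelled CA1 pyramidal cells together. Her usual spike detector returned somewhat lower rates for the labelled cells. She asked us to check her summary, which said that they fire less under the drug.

That summary could have the difference backwards. For an identical number of spikes, Fos-induced CA1 pyramidal cells in slices show smaller calcium transients than non-induced cells. One detector applied to both will probably miss more of their firing. Even a tie would suggest more spikes or another spike pattern in labelled cells, and a lower reading is ambiguous. Checking decay times or intrinsic electrophysiology would not expose the problem, since both are similar between groups.

She should add a patch pipette to the assay. In current clamp, under the same bath conditions, she can drive set numbers of spikes, bursts included, in neighbouring labelled and unlabelled cells while imaging. The labelled-to-unlabelled ratio of integrated ΔF/F per spike is g. With approximately linear responses, her ratio of integrated ΔF/F per second divided by g estimates relative firing. Labelled cells fire less only if the signal ratio falls below g, allowing for uncertainty across mice.

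The effect rests on sparse evidence and its mechanism is unknown, so these recordings must establish both its direction and its size for her reporter, indicator and drug.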